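The slow gate of the chloride channel mutant CLC-0 Y512A is supposed to stay open, yet it shuts frequently. Its brief closures get blamed on the channel's other, faster gate, which then appears less often open than it is.

Irradiated soil is supposed to be sterile, yet resistant bacteria can survive, and may multiply on rewetting and be counted as an added strain. In both cases, an effect is credited elsewhere because its source was presumed eliminated.

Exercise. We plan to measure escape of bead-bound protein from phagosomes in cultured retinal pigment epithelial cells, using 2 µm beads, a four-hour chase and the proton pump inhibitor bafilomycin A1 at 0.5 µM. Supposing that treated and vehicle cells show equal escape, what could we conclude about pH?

Solution. Elimination is again presumed without measurement, although a remnant can have a large effect. Bafilomycin matches the mutation or radiation, and leftover acidity matches the closures or survivors. Acid-triggered escape could thus be credited to a pH-independent route.

Conclude at most that strong acidification is not required. In dendritic cells, this dose can spare escape that ammonium chloride abolishes, probably through residual acidification. Results vary between labs, and in epithelium this is a suspicion to test. Monitor pHrodo beads for any rise from their starting signal, then repeat the escape assay with just enough ammonium chloride to prevent it throughout. Only if escape survives both treatments, with neutralisation confirmed, is acidification dispensable within the assay's sensitivity.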